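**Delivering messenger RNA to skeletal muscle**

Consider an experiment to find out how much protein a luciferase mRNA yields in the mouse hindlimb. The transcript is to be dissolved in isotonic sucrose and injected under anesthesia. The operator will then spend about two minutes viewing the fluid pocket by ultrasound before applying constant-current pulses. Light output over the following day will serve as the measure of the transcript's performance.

The two minutes of ultrasound fall between injection and pulsing, just when the electrical effect of sucrose is wearing off. Sucrose lowers the local conductance of living mouse muscle only transiently. With plasmid DNA in that tissue, a single minute's delay before constant-current pulses reduces expression by about half.

A likely cause follows from V = I/G. When conductance G recovers and current I is held steady, voltage V falls, taking the field with it. Using the same current setting therefore does not ensure the same exposure.

The cost of a delay with mRNA is unsettled, and the sensible working assumption is that it also loses expression. Poor delivery would then be mistaken for a poor transcript, while avoiding the wait takes only a change of order.

The operator should use ultrasound beforehand to choose the site, and have the stimulator programmed and connected before insertion. Each muscle should then be injected and pulsed immediately, with the voltage recorded and any images of the pocket taken after the last pulse.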